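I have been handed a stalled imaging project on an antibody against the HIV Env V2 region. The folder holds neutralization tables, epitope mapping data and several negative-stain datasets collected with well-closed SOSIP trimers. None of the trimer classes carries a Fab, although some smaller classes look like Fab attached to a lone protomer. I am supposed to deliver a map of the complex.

Most people would first stabilize the trimer further, assuming that the Fab tears it apart. But if neighboring protomers cover the epitope, tighter closure only hides it better. I may need the occluded-open state, with protomers turned outward yet still associated.

I will search the tables for strong tier 1 activity, weak tier 2 activity, strand C dependence and, above all, better neutralization without N156. That gain can reach roughly a hundredfold. If the antibody instead requires N156, I should not expect this idea to work.

If the clues fit, I will order N156Q in the stabilized background and leave N160 alone. Losing that glycan relaxes the apex and can bring intact complexes into plain view.

I cannot take our purification for granted, since some N156 mutants are poorly recognized by PGT145 and give more non-native particles. I will measure PGT145 binding first, with 2G12 as a fallback if it binds, then run size exclusion. Fab goes in only after EM shows intact trimers.

The precedent is slim, so I will include the parent as a control and try another strain if necessary.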